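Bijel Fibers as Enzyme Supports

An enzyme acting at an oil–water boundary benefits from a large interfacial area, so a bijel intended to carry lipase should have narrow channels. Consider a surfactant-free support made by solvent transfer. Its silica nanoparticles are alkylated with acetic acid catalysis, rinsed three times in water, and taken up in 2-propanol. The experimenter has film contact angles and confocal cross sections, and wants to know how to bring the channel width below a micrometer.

The customary approach tunes grafting by contact angle, which largely overlooks particle ionization. Rinsed particles remain near pH 3, and the effect on their charge persists in alcohol. Therefore, add 0.1 M NaOH to the aqueous suspension until it measures pH 7–8, and only then transfer it. Although electrostatic adsorption barriers would suggest coarsening, the more ionized particles yield channels roughly an order of magnitude narrower at nearly the same contact angle. The mechanism remains unsettled, so for liquids chosen to suit an enzyme, screen pH against grafting by confocal imaging.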